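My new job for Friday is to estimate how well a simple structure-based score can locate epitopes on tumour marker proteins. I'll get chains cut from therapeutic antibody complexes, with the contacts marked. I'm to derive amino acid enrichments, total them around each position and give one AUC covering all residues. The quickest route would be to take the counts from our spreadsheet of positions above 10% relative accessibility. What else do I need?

A number rushed out of that spreadsheet would understate what the score can do, by nearly a tenth of AUC if I used propensities alone. Leaving buried residues out of the table damages whole-chain ranking. Relaxing the cutoff to 5% would still cost a few hundredths, and bolting on a refitted exposure term wouldn't get everything back. I suspect the table loses its ability to tell core from surface, though thinner counts could be part of it.

So I need the complete chains, with everything outside the epitope serving as background. After separating homologous families into folds, I'll take the log of each amino acid's epitope frequency over its background frequency, using training data only. I'll total those within 22 Å of each Cα, with weights sliding from 1 to 0.2 and no sequence window. Subtracting a tuned count of neighbours in the side chain's half-sphere should give another 0.01 or so.

That refinement can wait until Thursday. Today I'll recount from the coordinate files with the buried positions included.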